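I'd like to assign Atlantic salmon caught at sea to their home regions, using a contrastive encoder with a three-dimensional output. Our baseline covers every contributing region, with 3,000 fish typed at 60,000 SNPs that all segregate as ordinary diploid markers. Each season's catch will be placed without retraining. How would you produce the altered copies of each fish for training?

Unsampled source populations are the classic hazard in stock assignment, but your baseline covers them all. Think instead about whether an altered copy shows where it was altered. When it does, the untouched portion works like a serial number, and a network probably learns to read that in preference to the traits of the group.

Simply masking calls would leave each baseline salmon identifiable in this way, so next season's fish could be credited to the wrong stocks. In dog breeds, the price is about a fourfold error, even with very heavy masking. Salmon structure may be subtler, so take that as grounds for a check.

I would start with allele flipping as the main treatment and masking as an addition. Draw a rate per view, uniformly up to 0.99, and move the selected genotypes one allele, choosing the direction at random for heterozygotes. Then mask at a separate rate. Compare flipping, masking and both over several seeds, assigning withheld fish by their three nearest baseline neighbours. If the pattern carries over, both versions with flipping should lead by well over a point.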